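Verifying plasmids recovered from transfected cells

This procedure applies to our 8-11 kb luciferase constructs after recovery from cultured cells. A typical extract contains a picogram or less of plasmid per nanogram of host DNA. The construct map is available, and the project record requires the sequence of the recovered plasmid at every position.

1. Design non-overlapping, inward-facing primers in unique sequence, with 5′ ends about 130 bp apart. Their full-circle product repeats both sites internally, whereas back-to-back primers mask about 50 bases.
2. Use PrimeSTAR GXL, because it yields this long product even while the short one amplifies. Other enzymes are untested. Each 10 µL needs GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and 1-3 ng extract.
3. Hold at 98°C for 30 seconds, then repeat 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes for 30 cycles. Include an outward-facing control, which should be only slightly stronger.
4. Expect two bands on 0.7% agarose. Excise the longer, which holds the whole plasmid. If it is weak, titrate template and extend for longer.
5. Sequence, assemble, trim terminal primers and merge the ends. Determine each site from reads crossing beyond its primer's 5′ end, because these represent the internal copy.
6. Remap reads to detect deletions. Recheck mixed primer-site bases independently, as the short product could introduce oligo sequence.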